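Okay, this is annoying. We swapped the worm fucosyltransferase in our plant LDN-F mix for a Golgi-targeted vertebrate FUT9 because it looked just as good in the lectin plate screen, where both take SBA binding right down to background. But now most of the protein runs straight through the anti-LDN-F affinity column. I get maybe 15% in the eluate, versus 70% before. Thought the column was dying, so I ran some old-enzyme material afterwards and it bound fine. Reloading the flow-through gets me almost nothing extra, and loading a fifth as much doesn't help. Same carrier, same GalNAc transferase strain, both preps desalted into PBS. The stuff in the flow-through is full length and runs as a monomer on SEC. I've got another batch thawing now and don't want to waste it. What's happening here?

My best bet is that FUT9 is making much less LDN-F. SBA binding disappears whether GalNAc is masked by nearby fucose or absent, so your screen would pass both. In plants, Golgi-targeted FUT9 can leave many antennae as fucosylated GlcNAc without GalNAc, which your column would miss, whereas schistosome FucTD and FucTE give mostly LDN-F. Whether GalNAc is never added or later removed is unclear, and the balance needs checking for your construct and carrier. Less likely, you have LDN-F on too few antennae for good retention. Your controls already clear the column.

If the thawing batch is FUT9 material, keep it off the column, take a test aliquot and refreeze the rest. Save the flow-through too.

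Compare that flow-through with old-enzyme material by anti-LDN-F blot, and by SBA binding before and after alpha-1,3/4-fucosidase. The old material should regain binding, confirming the digest worked. If the flow-through stays negative, LDN is missing. If it recovers, LDN-F is present, so try overnight batch binding at 4 °C or another antibody.

Glycopeptide MS/MS would settle it. For released glycans, use PNGase A, since plant core fucose blocks PNGase F. Record spectra before and after combined beta-N-acetylglucosaminidase and beta-N-acetylhexosaminidase digestion, checking that a no-fucosyltransferase control digests fully. Both fucosylated antennae survive, but fucosylated GlcNAc is 203 Da lighter than LDN-F on the same core.

If LDN is missing, changing the purification won't rescue this batch beyond the fraction that already binds. Next infiltration, return to the worm enzyme. If you need FUT9, try lowering its strain's OD threefold and tenfold at constant total OD, or a later Golgi anchor, though neither is a sure fix. Screen with anti-LDN-F itself and confirm proportions by MS, since even a minor motif can stain clearly.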